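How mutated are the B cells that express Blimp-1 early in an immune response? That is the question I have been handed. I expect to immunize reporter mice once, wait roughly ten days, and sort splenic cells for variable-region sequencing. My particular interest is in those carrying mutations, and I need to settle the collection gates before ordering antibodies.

Our usual GL7 requirement would cost me a mutated group that shines brightly for the reporter but stains weakly or not at all for GL7. I can reasonably handle this by judging each IgD-low, CD95-positive B cell on both measurements.

Where GL7 is positive, either dim or bright reporter qualifies. Where it is low or absent, only bright qualifies, with uncertain GL7-low dim cells saved separately. GL7-negative dim cells and ordinary B220-intermediate, CD138-positive plasma cells go to waste, as most are still unmutated. I will build my sorting template on that rule.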